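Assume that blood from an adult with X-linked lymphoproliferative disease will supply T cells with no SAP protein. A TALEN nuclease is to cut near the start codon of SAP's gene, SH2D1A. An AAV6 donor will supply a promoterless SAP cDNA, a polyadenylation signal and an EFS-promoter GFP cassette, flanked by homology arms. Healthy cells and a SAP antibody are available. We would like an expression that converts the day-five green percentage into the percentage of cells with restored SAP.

This donor contains two transcription units, and fluorescence reports on only one. GFP runs from EFS, whereas the cDNA needs the native SH2D1A promoter.

Let i be the fraction of cells with a correct insertion, and u the fraction that are green from other donor copies, such as unintegrated vector. If all correct insertions make GFP, the green fraction is G = i + u. Let e be the share of correctly targeted cells that make SAP. The restored fraction is then R = i × e, or R = (G − u) × e.

Setting R equal to G assumes that u is zero and e is one. Fluorescence cannot supply e. In patient T cells edited at SH2D1A with this donor, G is about one half and SAP is not restored. The same happens when a fragment of the native 3′ untranslated region replaces the polyadenylation signal. EFS might lower e by suppressing the native promoter, although that is only a proposed explanation. Faulty integration is less likely, since the same arms work in other donors.

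No conversion factor will supply the missing protein, so change the donor to make both signals come from one transcript.

1. Between 850 bp homology arms, place codon-optimised SAP cDNA without its stop codon, then P2A, GFP, the WPRE expression element and an SV40 polyadenylation signal. P2A yields the two proteins separately. Include no internal promoter.
2. Deliver it by AAV6, with and without the TALEN. The sample without nuclease shows the background from donor alone.
3. After about five days, measure GFP and stain for SAP by flow cytometry. Unedited patient cells set the negative gate, and healthy cells define normal brightness.
4. Calculate R as SAP-positive live cells divided by all live cells.

With this donor, nearly half of patient T cells regain normal SAP levels, and G matches R. If you later remove P2A-GFP, stain for SAP again. For the present experiment, build the P2A donor and report R with G beside it.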